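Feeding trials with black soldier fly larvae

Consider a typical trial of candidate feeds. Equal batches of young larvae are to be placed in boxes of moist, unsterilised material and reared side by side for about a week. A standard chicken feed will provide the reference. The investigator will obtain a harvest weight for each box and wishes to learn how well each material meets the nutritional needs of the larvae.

Each harvest weight arises from days spent in a mass of feed that develops its own temperature, probably through microbial and larval metabolism, though that source has not been confirmed. Spent grain and rapeseed cake heat soon after stocking, chicken feed warms late, and mussels hardly warm at all. Around day three, two cores can differ by more than 20 °C and yet be much the same on day seven. This behaviour is known for boxes of some 10,000 larvae at about 27 °C. For other depths, densities, batch sizes or airflows, it must be checked.

Begin with three boxes of each feed, including the reference, at your normal scale. Every day from stocking to harvest, measure the core, the edge and the room. Weigh some larvae and record their position, as they may be living away from the hottest part.

Next, draw temperature and weight on a common time axis. When the feeds vary in temperature no more than their replicates, analyse growth in the ordinary way. When the curves part, the weights measure the feed and its self-made environment together, and the report should say so.

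Do not assume that the hotter feed was harmed. Warmth can plausibly hasten growth, and it remains an open question whether extreme heat stunts larvae on spent grain. Its fibre could keep heat in while also being hard to digest.

To pursue the cause, try cooled and uncooled boxes of every feed, equal in ration, moisture and stocking density. Make sure the cooled boxes follow the same curve, count the survivors and judge each feed against its uncooled counterpart. Better growth, beyond variation between boxes, points to overheating. Growth that remains poor requires more than heat to explain it. This design is not yet validated, and cooling may itself affect acidity and microbial breakdown.

For yield alone, compare total harvests under production conditions. For nutritional value, rank only those feeds whose daily temperatures agree.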